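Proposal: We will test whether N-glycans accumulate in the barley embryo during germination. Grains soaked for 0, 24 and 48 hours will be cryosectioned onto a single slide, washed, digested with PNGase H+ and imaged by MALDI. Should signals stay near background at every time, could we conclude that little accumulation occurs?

Review: Variation between slides is no worry, as all the times share one. I am more concerned that the target is washed without first being immobilised. If an assay loses its target, or cannot reach it, every sample sits at the floor and even a large change looks flat.

Your embryo glycoproteins may be in that position. Frozen soybean nodule sections can give no N-glycans, probably for one of these reasons. Barley is an extrapolation, and the record across labs is mixed, but a flat background would not exclude accumulation.

Please adopt formalin fixation and paraffin embedding as your starting method. Fix cut grains in 10% formalin for 24 hours, embed, section and dewax. Retrieve for 30 minutes near pH 3, then dry immediately, leaving out the water exchange so that PNGase H+ has acidic conditions. Before the time course, compare fixed and frozen grains at 48 hours, and require clear glycan signal on the embryo from whichever method you use.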